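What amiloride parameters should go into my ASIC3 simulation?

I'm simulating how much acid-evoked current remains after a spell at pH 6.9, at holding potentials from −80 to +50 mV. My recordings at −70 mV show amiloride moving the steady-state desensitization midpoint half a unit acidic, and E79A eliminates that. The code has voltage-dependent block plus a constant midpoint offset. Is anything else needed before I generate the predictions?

Best answer: That constant offset will greatly overpredict availability at positive potentials. As pore block weakens, the shift nearly disappears, leaving roughly 0.1 units at +50 mV. Measure control-minus-drug midpoints across your voltage range with matched solutions, including intermediate potentials, where evidence is lacking. Measure block, decay rate and the pH 7/pH 6 current ratio separately, and give each its own term, since the latter two drug effects persist with depolarization. E79A cannot justify a constant, because it alters drug-free desensitization and may leave binding intact.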